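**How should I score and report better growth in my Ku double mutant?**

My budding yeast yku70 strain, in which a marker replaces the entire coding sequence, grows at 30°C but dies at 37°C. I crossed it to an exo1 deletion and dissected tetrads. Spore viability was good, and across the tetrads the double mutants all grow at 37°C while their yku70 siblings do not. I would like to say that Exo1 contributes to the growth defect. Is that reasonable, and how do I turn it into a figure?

Yes, that is the appropriate reading.

Rescue of heat sensitivity needs extra care when the strain makes an unstable mutant protein. The double mutant may simply have more of that protein, sometimes because it picked up a suppressor, and separately built isolates can share the problem. In that setting you would measure the protein at the high temperature before interpreting anything.

Your strain has lost the whole YKU70 coding sequence, however. It makes no Yku70 at either temperature, so there is nothing to stabilize and a Yku70 blot would tell you nothing. Your cross also shows that the improvement travels with the exo1 deletion. You can go straight to a standard growth comparison.

1. Choose at least three segregants of each genotype: wild type, yku70, exo1 and the double mutant. Confirm the deletions by PCR.
2. Grow them under identical conditions at 30°C and adjust the cultures to equal density.
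3. Prepare fivefold serial dilutions and spot all four genotypes together on each plate.
4. Incubate matching plates at 30°C and 37°C for two to three days, and photograph them at the same time. The cooler plate shows whether you spotted comparable numbers of viable cells.
5. For a numerical result, spread suitable dilutions at both temperatures. For each segregant, divide colony-forming units per milliliter at 37°C by the value at 30°C.
6. Plot each segregant as its own point. With values expressed relative to wild type, the expectation for no interaction is the product of the two single-mutant values. Show how far the double mutant exceeds it.

In the text, state that deleting EXO1 suppresses the temperature sensitivity of cells lacking Yku70, and say whether suppression is partial or complete. That supports your claim that Exo1 contributes to the defect. A statement about what Exo1 does to the DNA in your strains would need a direct assay.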